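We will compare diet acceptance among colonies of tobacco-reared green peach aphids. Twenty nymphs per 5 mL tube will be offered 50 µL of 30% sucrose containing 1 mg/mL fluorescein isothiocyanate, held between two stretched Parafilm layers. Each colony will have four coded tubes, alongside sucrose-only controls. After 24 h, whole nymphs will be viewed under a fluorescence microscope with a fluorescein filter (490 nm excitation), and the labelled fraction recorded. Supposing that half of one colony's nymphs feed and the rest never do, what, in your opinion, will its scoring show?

I need a fed nymph to look clearly different from an unfed one, so I first ask what else glows at 490 nm excitation. Aphid cuticle and internal tissues autofluoresce in the fluorescein channel, and I am viewing the whole animal. That background will be present in feeders and non-feeders alike.

Could the dye simply outshine it? A concentration of 1 mg/mL sounds ample, but FITC dissolves poorly in unbuffered water, so the dissolved dose may be much lower. A nymph drinks only a fraction of a microlitre daily and excretes much of that. Fluorescein also dims in acidic surroundings such as the aphid stomach, and its light must pass through pigmented tissue. Background need only be comparable to this weakened signal to spoil a yes-or-no score, which I think is likely.

Would the sucrose-only controls cancel the error? They will reveal the background, but it varies with each nymph's size, colour and condition, and potentially between colonies. If nearly all controls and nearly all dye-exposed nymphs glow, subtracting the fractions gives roughly zero, whatever proportion fed. Raising the threshold above the brightest controls would instead discard weakly labelled feeders. Fluorescent honeydew could also mark non-feeders, but I would expect surface spots, making that a lesser concern.

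I therefore expect most or all nymphs to fluoresce, including the sucrose-only controls, with no clean half-and-half split. Scoring any green glow would give nearly 100%, while strict scoring against controls would probably give well under 50%. Before comparing colonies, I would check whether known feeders can be distinguished from unfed nymphs at fixed exposure. I would favour switching to roughly 0.02% neutral red, scored internally in bright field, after checking that it shows against each colony's body colour and does not deter feeding.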